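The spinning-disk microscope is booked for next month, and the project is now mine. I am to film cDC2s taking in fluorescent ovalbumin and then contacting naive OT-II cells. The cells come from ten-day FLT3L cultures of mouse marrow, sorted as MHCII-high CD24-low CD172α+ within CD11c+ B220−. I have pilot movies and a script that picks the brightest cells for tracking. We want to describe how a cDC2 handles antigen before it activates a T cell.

Picking bright cells worries me most. This sort can contain half or more CD115+ CX3CR1+ precursors of the DC lineage, which swallow far more protein than cDC2s yet barely prime. The script would favour them. Single-cell resolution cannot help unless I know what each cell is, so identity has to be settled at the sorter.

First, I will stain for viability, CD11c, B220, MHCII, CD24, CD172α, CD115, CX3CR1 and CD83, saving a colour for ovalbumin. Everything stays chilled to protect the labile CD115.

Next, I will take live singlets through the CD11c+ B220−, MHCII-high and CD24-low CD172α+ gates, then draw CD115 and CX3CR1 quadrants from fluorescence-minus-one tubes. The double negatives are my cDC2s, which I will divide into CD83+ mature and CD83− immature cells. Double positives get their own comparison chamber. Removing monocytes would be no substitute, as these precursors descend from common DC progenitors and pre-cDCs.

Then I will give each fraction labelled ovalbumin for an hour at 37°C, alongside a 4°C control, and track cells regardless of brightness. I should expect fairly dim cDC2s that cluster and extend dendrites overnight.

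Contacts on film do not prove priming. I will therefore pulse a sister culture for 30 minutes with 100 µg/mL ovalbumin, wash, sort, and plate graded numbers with 25,000 naive OT-II cells for three to five days. I must score survival too, because precursors fare badly in co-culture, which may partly explain their weakness.

Finally, I will log subset proportions in every condition, especially if we add LPS overnight, which leaves fewer precursors and more mature cells. The figure of half comes from a single laboratory using C57BL/6 mice, so I will plan chamber numbers from our own counts. The pilot movies will be captioned "cDC2-gated cells".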